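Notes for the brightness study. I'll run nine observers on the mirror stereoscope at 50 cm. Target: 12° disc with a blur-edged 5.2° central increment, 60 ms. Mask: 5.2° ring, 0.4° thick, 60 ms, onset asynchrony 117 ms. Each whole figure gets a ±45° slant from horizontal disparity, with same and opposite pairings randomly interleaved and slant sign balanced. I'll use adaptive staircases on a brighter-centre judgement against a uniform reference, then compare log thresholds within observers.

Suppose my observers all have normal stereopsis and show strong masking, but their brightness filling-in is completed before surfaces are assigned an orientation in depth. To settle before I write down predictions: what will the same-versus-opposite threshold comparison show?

If filling-in finishes before orientation is assigned, perceived slant cannot affect how the ring interrupts it. Any difference must come from something earlier, notably the image changes used to create slant.

With eyes roughly 6.3 cm apart at 50 cm, a 45° slant requires a disparity gradient of about 0.13. At the 2.6° radius, this gives roughly 0.33° of disparity, or 0.16° of displacement per eye. Same-slant figures stay in register, whereas opposite-slant figures are misaligned by up to 0.33° in each eye. That approaches the ring's 0.4° thickness, so it could matter if masking depended on precise overlap of sharp contours. Here, however, the increment is blurred, the offset falls to zero at two points around the ring, and an inward shift in one eye accompanies an outward shift in the other. First-order effects should largely cancel. Balancing slant sign also gives both conditions the same set of target and mask images.

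The offset matters little for timing. At a rough filling-in speed of 100–150° per second, 0.33° corresponds to 2–3 ms, against about 20 ms to cross the radius and a 117 ms onset asynchrony. The brief exposures also end before vergence can respond appreciably.

Strong masking could force equal thresholds if both staircases reached the display's maximum increment. That would require the centre to remain invisible across the available range, which is more than strong masking implies and would be obvious in the staircase tracks.

The prediction is therefore substantial masking in both pairings with essentially equal thresholds, giving a within-observer log difference near zero and a threshold ratio near one. A small residual from contour registration is possible, but a substantial same-slant elevation is not expected under this hypothesis.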